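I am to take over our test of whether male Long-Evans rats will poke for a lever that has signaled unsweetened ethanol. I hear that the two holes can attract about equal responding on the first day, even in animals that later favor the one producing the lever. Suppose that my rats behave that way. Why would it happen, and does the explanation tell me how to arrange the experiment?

The pattern itself is real. With this cue, day one can miss conditioned reinforcement. The preference belongs to sign-trackers, the rats that engage the lever during training, and it is detectable on only some later days.

The cause is unsettled. Perhaps the rats investigate both new holes enough to hide a preference. Or perhaps a small effect is there throughout and crosses the significance threshold only occasionally. A significant third day after a nonsignificant first wouldn't tell me that anything had grown.

The exploration idea tempts me to habituate the rats and test once. But brief exposure to the holes a day ahead doesn't ensure an immediate effect, so I can include it only as an extra. Under either explanation, I need several sessions.

First I'll train paired and unpaired groups and identify the sign-trackers. Unpaired rats show no preference, so they let me tie any effect to the pairing. Before testing, I'll fix my between-group comparisons of active minus inactive pokes and the correction for making several.

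Next I'll move the lever to where the fluid port was and install a hole on each side. There will be no ethanol. Each of the first three active pokes will earn 2.5 seconds of lever, after which a variable-ratio 2 schedule takes over. The other hole will earn nothing. The 30-minute clock will start at the first active poke, and a rat that never makes one will come out at 60 minutes. I expect total poking to drop from day to day.

Labs don't all see the same thing, and with food cues one session is commonly enough. To check our timing, I'll chart the difference scores by session and group, with confidence intervals and a separate panel for sign-trackers.

I'm putting four daily tests on the calendar and completing them whatever the first shows.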